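A hasty reader would say that if a yeast trafficking mutant grows normally, it should tolerate standard fluorescent Golgi markers. Yet tagging those enzymes can yield no strain at all. The tag probably costs them a little activity, which matters only when cell wall construction is already impaired.

My other reading concerned sensors made from hinged binding proteins. Inserting fluorescent proteins into the most mobile loops can work worse than attaching them at the ends, probably because their bulk hinders folding or closure. Both readings show an observer's addition changing the thing observed.

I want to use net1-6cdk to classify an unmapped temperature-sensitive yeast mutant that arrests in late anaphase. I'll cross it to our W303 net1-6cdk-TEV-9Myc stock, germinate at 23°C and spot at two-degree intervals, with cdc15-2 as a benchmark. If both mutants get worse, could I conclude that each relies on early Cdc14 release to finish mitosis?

My test protein carries an addition on top of its mutations, and enters an already weakened cell. Such additions can disturb interactions, with consequences that depend on the other defects present. The Myc repeats match the fluorescent proteins, and my conditional mutants match the vulnerable trafficking strain. I could be grouping mutants by their response to a tagged protein and calling it dependence on early release.

The benchmark itself would mislead me. Tagged net1-6cdk reportedly aggravates cdc15-2, but the untagged allele suppresses it. The reason is unknown, so I can't assume obstruction or trust a relocated tag, and my unmapped mutant might go either way. Tagging wild-type Net1 wouldn't expose something that requires the substitutions too.

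I'll therefore amplify only the substituted region, exchange it for a counterselectable cassette at NET1, and sequence all six sites and the rest of the gene through the native stop. Both crosses will start from that strain.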